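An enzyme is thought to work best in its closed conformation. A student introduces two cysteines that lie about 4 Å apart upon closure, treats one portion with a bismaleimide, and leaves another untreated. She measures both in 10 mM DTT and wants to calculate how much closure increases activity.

How should she expect the untreated portion to behave? It should be presumed locked, since a spontaneous disulfide may persist in 10 mM DTT and shrink the apparent increase.

How can she obtain an unlocked control? She should take both portions and wild type through 0–150 mM fresh DTT. The chemical link survives, so she assays at the lowest concentration where the untreated-to-crosslinked activity ratio has fallen and flattened.

How much DTT might that take? It could exceed 50 mM, but evidence is confined to one helicase, so she must measure it.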